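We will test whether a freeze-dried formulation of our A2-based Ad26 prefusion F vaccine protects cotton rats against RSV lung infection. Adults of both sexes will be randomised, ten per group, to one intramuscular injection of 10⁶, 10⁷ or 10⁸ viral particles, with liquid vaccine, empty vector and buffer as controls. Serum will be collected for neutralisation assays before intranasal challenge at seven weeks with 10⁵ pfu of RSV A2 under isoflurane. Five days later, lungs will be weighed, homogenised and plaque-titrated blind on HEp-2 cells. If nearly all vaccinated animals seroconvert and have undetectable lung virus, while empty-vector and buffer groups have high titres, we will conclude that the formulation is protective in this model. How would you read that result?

My first question is whether virus could disappear without any help from the vaccine. Cotton rats clear RSV in about a week, but day five is near the peak, and high control titres would show that the challenge took and that infectivity survived processing. Innate stimulation by the adenovirus should have faded long before seven weeks, and the empty vector covers that possibility anyway.

Next I compare the signal with the assay floor. Control lungs might hold roughly 10⁵ pfu per gram, against a detection limit of roughly 10². Undetectable virus would then mean a reduction of about a thousandfold or more, which is ample for this claim.

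Could antibody neutralise virus after homogenisation? A few tens of microlitres of serum in a few millilitres of homogenate is roughly a hundredfold dilution, so a strong response could suppress some plaques. However, that same antibody would have been present in the animal at much higher concentration from the moment of challenge. It might hide residual virus, but I doubt it could erase a full infection that it had failed to restrain for five days. This mainly threatens a claim of sterilising immunity, which you are not making.

The readout could also saturate. If even 10⁶ particles give complete protection, freeze-drying might have destroyed 90 percent of the potency without any visible effect on lung titres. That would undermine a claim of equivalence to the liquid vaccine, but it leaves protection intact. Likewise, matching the challenge strain to the vaccine makes this a favourable test, but your conclusion is already confined to this model.

I would go ahead as planned and read that result as good evidence that the freeze-dried formulation protects cotton rats against RSV A2 lung infection at the doses tested. I am fairly confident, since the remaining risks concern stronger claims than yours.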